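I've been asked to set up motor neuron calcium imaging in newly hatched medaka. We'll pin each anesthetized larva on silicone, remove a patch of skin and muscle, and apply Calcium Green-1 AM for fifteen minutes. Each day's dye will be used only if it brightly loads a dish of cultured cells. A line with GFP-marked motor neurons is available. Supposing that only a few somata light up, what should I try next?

Spoiled AM ester is the obvious suspect, but the cultured cells would already have excluded it.

What stands out is that we cut tissue away to bring the label nearer its target. With a weak signal, I'd be tempted to cut more. Yet a cell body may be supplied through a distant part of the cell, and then a deeper opening can destroy the supply line while offering the label to bystanders. Supply from a distance may also be slow.

In zebrafish larvae, this dye probably reaches motor somata by way of axons in the muscle. If medaka are alike, our patch removes the entry sites, and fifteen minutes may be too brief. Opening the cord could give me more bright cells, and I'd call that success even if they were interneurons. For medaka this is only a suspicion.

So I'll try less surgery and more time. In zebrafish, taking off just the skin and bathing the intact muscle for an hour labels most local motor neurons, with little sensory uptake. I'll copy that, skinning both flanks, applying 50 µg/mL dye in Ringer's for sixty dark minutes, and washing thoroughly.

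To settle whether it transfers, I'll load the GFP line the same way with Rhod-2 AM, whose color I can distinguish. I'll count the GFP cells containing dye and the dyed cells lacking GFP. If those come near the provisional zebrafish values of 84% and 5%, I'll return to Calcium Green for the recordings.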